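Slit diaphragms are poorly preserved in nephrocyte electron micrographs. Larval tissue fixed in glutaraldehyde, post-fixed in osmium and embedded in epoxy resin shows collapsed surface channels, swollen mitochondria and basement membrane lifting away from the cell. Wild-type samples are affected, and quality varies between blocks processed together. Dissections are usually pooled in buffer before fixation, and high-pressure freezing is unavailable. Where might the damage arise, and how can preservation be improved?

The damage most likely arises while the dissections wait in buffer. Swollen mitochondria are typical of delayed fixation, and different waiting times would explain why blocks processed together vary. I would address the possibilities in this order.

1. Eliminate the delay. Open each larva directly in fixative, or transfer it within a minute, and pool only once fixed. Use fresh EM-grade 2.5% glutaraldehyde with 2% formaldehyde in 0.1 M cacodylate, pH 7.2 to 7.4, working under extraction. Fix for an hour at room temperature, then overnight at 4°C.

2. Reduce handling. Stretching or brief drying can lift the basement membrane and flatten channels. Leave garland cells attached to the proventriculus, or pericardial cells on the body wall, and grip only that carrier tissue. Clear away overlying fat and keep everything submerged.

3. Check the osmotic conditions. Aim for about 300 mOsm in the washes and the fixative's buffer, measured without aldehydes and adjusted with sucrose. General swelling suggests too dilute a buffer, whereas dense, shrunken cells suggest the opposite.

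4. Process more gently if the mitochondria recover but gaps remain, as that suggests shrinkage. After 1% osmium for an hour on ice, dehydrate in ten-minute steps from 30% ethanol, leaving a little liquid at each change. Infiltrate through 1:2, 1:1 and 2:1 resin to solvent, then pure resin overnight.

To find out quickly, fix five wild-type larvae immediately and five after your usual wait, then process them together. If only the delayed group is damaged, you have the cause. If both are, remake the solutions and test the buffer next. Screen toluidine blue semithin sections first to avoid thin-sectioning distorted cells.

Once the cells look healthy, adding 0.5 to 1% tannic acid to the fixative helps outline the diaphragms. Judge them in sections through the cell's middle, because oblique cuts blur even good ones. High-pressure freezing is not necessary, and Sns or Pyd immunostaining provides a useful fallback for assessing diaphragm pattern.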